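Whenever a marker can move, the territory it marks may exceed the territory we meant to study. Botanists meet this when mapping gene activity in roots with a fluorescent protein addressed to a compartment inside the cell. Some copies stay loose and pass through channels into neighbouring cells, making the active zone look too wide. Independent plant lines repeat the illusion, because all carry the same construct.

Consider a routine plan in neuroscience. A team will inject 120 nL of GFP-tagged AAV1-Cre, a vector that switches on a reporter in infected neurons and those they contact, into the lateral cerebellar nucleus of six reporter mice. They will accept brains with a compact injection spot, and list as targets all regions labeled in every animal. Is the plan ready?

It too relies on repetition to certify where a signal began. Wandering vector would widen the source as loose protein widens the root's active zone, and could do so in every mouse. Unlike the root's faint halo, however, the result would be fully bright, since very little Cre is needed. False targets would look as convincing as real ones.

The plan therefore needs additions. Even from a compact spot, this vector can infect the parabrachial nucleus, probably by running along the superior cerebellar peduncle, a fiber bundle that the nucleus surrounds. No safe volume is known. The team should inject less, aim dorsally, and inspect that whole nucleus on the injected side. Nuclear GFP rivalling the injection core suggests direct infection, and brains with much of it should be excluded. Parabrachial targets such as nucleus reuniens and the amygdala should be listed as unresolved until traced backwards independently.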